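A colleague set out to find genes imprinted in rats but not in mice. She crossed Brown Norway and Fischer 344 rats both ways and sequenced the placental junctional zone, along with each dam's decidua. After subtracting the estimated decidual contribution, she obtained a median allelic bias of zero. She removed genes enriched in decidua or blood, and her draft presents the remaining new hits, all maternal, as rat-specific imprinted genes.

The draft's conclusion goes beyond its evidence. Her subtraction treats the maternal cells in the sample as average decidua, whereas dissection preferentially retains those pressed against invasive trophoblast. Genes specific to that narrow layer can look ordinary in the reference, pass both filters, and appear maternal in both crosses. A median of zero says little about them.

I would request three revisions. First, she should compare the new hits with established imprinted genes, which include both parental directions. An entirely maternal list is a warning, especially if few hits lie near parent-specific methylation, although some imprinting does not require it. Second, she should map the transcripts in sections spanning the placental boundary. Expression on the maternal side prevents interpretation of the bulk ratio, even alongside fetal expression. Third, she should count alleles in individual trophoblast cells whose fetal genotype is verified at other loci.

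Pending that measurement, these genes should leave the rat-versus-mouse comparison. She can report a maternal tissue bias that either imprinting or adherent uterine cells could explain.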